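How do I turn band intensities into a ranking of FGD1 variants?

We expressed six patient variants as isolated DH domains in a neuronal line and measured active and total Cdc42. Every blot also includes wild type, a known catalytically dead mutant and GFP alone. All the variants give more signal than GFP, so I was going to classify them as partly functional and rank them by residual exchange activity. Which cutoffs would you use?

The Cdc42-GTP in each lane comes from your fragment plus the cell's own GEFs. Myosin II suppresses some of those GEFs by holding their DH domains, and an overexpressed fragment can apparently release them without catalyzing anything. Exceeding GFP therefore does not demonstrate residual function.

Before choosing cutoffs, calculate A = (active / total Cdc42) / (active / total Cdc42 in GFP cells) for every construct, especially the dead mutant. Use matched expression, growth factor exposure and harvest times. If the dead mutant is reproducibly above one, variants near its value may have no exchange activity. Simple subtraction is unsafe because variants might also differ in myosin binding.

Test for release by recovering an endogenous GEF with an antibody that binds outside the DH domain and quantifying myosin IIB per GEF. Compare this with 50 µM blebbistatin for 30–60 minutes. Reduced binding is only suggestive, since active Cdc42 also causes it.

The evidence is mixed between groups, so verify this for FGD1. Base the final catalytic ranking on exchange assays with purified proteins.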